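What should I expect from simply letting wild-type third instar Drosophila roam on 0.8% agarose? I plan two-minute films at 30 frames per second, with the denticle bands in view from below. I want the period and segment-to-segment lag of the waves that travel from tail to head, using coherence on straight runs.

Best answer: You might worry about finding segment boundaries without a fluorescent marker, but the denticle bands give you those.

Relying on volunteered behaviour is risky for timing analysis if the animal stops after a cycle or two. That is the difficulty with backward crawling, where a filament of dental floss is left tied around the thorax to obtain runs of 3–10 waves.

Waves going from tail to head, though, are forward crawling, which larvae keep up readily on their own. You should have plenty of consecutive cycles. Film them free, as planned, and expect a period of about one second, with each segment contracting shortly after the one behind it.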